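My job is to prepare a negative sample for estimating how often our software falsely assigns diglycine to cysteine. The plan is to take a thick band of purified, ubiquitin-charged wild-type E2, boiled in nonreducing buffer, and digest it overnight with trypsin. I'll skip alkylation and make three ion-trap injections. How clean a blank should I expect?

This sample is only negative if the handling removes everything. Starting with plenty makes that doubtful, as a detector can respond to whatever fraction escapes. I remember that detergent ought to pull DNA off lightly fixed p53 protein, yet some stays through a gel run, for reasons unknown. My equivalent is ubiquitin's remnant on the catalytic cysteine. I would count true matches as errors and overstate the false assignment rate.

So I should expect a real site. Abundant thioester-linked diglycine can outlast boiling and in-gel digestion, just as the serine ester can. I'll make the blank from a reaction without ATP, and use charged wild type and its active-site serine mutant as positives, searching at 114.0429 Da. Heat can still cost signal, so any scarce positive gets denatured in SDS at room temperature.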